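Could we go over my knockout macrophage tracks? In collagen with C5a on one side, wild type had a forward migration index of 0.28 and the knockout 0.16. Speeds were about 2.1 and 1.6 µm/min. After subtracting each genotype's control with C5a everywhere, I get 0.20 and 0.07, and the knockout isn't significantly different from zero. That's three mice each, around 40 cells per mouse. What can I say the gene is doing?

You can say that the knockout appears to reduce both speed and directional migration toward C5a, but not that it abolishes chemotaxis. A corrected index of 0.07 that isn't significant with three mice is compatible with either no response or a substantial residual one.

The subtraction also removes over half the knockout's index, and some of that could be real chemotaxis. Stage drift or gel alignment could put both controls near 0.08, but so might a weak gradient left by collagen binding or cells consuming C5a. That is unproven, so check with C5a-free and reversed-gradient gels. Meanwhile, report the controls separately and treat the subtracted values as conservative.

The test you need compares genotypes directly. Calculate gradient minus C5a-free baseline for each mouse (or use raw indices for now) and compare those values, three against three, or fit a mixed model with a genotype by condition interaction and mouse as a random effect. Report the difference, 0.12 before subtraction, with its confidence interval, and treat speed per mouse too, including in uniform C5a.

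The knockout is also about 24% slower, so a general motility defect could contribute. The index is normalized to path length, but tracking jitter and reduced persistence can still lower it. Use equal track durations, compare cells of similar speed and plot step angles relative to the gradient. A weaker bias at matched speeds supports a steering defect.

If the direct comparison holds, I'd write, "Loss of the gene reduces macrophage speed and chemotaxis toward C5a in collagen." Otherwise, call it preliminary and use the observed variance to size another cohort. To approach mechanism, measure surface C5aR1 and try a second attractant, which will show whether the defect is specific to C5a.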